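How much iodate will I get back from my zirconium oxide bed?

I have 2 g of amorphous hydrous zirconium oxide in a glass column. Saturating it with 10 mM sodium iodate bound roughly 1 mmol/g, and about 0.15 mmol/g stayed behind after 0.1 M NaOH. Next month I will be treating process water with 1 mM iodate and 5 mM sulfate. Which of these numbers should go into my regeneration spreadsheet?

Best answer: Numbers like yours arise because most iodate binds by reversible exchange on protonated hydroxyl groups, while concentrated, competitor-free loading also produces a portion that alkali does not remove. That portion depends on the feed. At your process concentrations it usually almost vanishes, so neither number belongs in the spreadsheet.

Assuming a constant 15% loss would be somewhat pessimistic. Subtracting a constant 0.15 mmol/g would be far worse. Your water will probably load only a few tenths of a millimole per gram or less, so you could predict almost no return from a bed that strips cleanly. Being hard to empty does not mean that a site fills first.

Get the figures you need this way.

1. Pack fresh oxide and feed it the process water at its working pH. A simulant must include the sulfate, since chloride and nitrate compete too weakly.
2. Collect fractions until the effluent settles at the feed concentration.
3. Calculate q = Σ(C₀ − C)ΔV/m, where C₀ and C are feed and effluent concentrations, ΔV is fraction volume and m is oxide mass. Keep negative terms, because sulfate can push bound iodate back out.
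4. Rinse briefly, then pass 0.1 M NaOH until hardly any iodate emerges. Recovery is the amount released divided by qm. If some is missing, confirm it by measuring iodine on the solid.
5. Rinse, then run 0.1 M HCl until the outlet pH equals the inlet pH. Salt or alkali alone will leave much of the capacity unrestored.
6. Repeat several times and report cycle one separately, as fresh oxide can return less even with sulfate present.

The residue may be inner-sphere iodate whose sites sulfate blocks, but that explanation is unconfirmed, and dilution may also matter. To distinguish them, load at 1 and 10 mM iodate, each with and without sulfate, and strip all four identically.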